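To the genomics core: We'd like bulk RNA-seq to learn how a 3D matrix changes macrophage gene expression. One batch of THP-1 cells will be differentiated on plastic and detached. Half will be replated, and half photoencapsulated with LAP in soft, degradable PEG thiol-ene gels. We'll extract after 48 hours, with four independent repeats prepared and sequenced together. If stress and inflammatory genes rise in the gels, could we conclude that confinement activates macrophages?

Reply: Library batch effects would be the standard concern, but processing everything together takes care of that. Notice, though, that one arm undergoes an extra chemical procedure, and does so after the cells have changed phenotype. Methods regarded as gentle can be harsh at a particular stage of differentiation, and the injury of entering an environment is then confused with the effect of living there.

Your extra procedure is photopolymerization. THP-1 monocytes tolerate it, whereas macrophages made beforehand on plastic can survive poorly. Radical sensitivity is the leading guess, but is unproven. Injured cells, and neighbours responding to their debris, could raise exactly the transcripts that you would attribute to confinement. The result alone wouldn't support your conclusion.

We suggest casting the cells as untreated monocytes, at 5 million/mL, and differentiating them inside the gels with 200 nM PMA for 72 hours. Treat the plastic arm on the same schedule, wash both at least twice, and give them equal time in PMA-free medium.

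Because other groups have had mixed outcomes, please pilot this before paying for libraries. Count live and dead cells in confocal stacks on days 1, 3 and 7. Also digest about four pooled gels in 300 U/mL collagenase and stain for CD11b and CD68. Send RNA once survival is high and those markers resemble the plastic arm.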